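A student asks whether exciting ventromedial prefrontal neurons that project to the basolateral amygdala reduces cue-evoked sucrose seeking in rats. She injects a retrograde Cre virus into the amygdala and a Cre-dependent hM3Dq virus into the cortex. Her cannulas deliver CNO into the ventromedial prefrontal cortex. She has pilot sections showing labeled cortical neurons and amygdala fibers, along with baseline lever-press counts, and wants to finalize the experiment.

**Question 1. Does she have reason to expect her excitatory receptor to act as an inhibitor?**

No. That concern arises when CNO is applied to axon terminals, where hM3Dq can reduce evoked transmission. In amygdala slices, this projection may lose around a third of its response. The evidence is narrow and other labs' findings are mixed, so anyone treating terminals should compare evoked currents before and during CNO at their own synapse. Her cannulas, however, are in the cortex. The drug acts on cell bodies, where hM3Dq ordinarily promotes firing, and she can use the standard activation design.

**Question 2. What steps should she follow?**

She should allow about six weeks for expression and make the routine check that CNO depolarizes labeled cortical neurons or increases their firing. Next, she should form four groups by crossing hM3Dq or a fluorophore-only virus with CNO or vehicle, balancing drug assignments for baseline pressing. She should infuse at a fixed interval before testing and count presses while blind to group. She should also measure locomotion, since a rat that moves less may press less. Afterward, she should verify expression and cannula placement against criteria set in advance. Finally, she should calculate the CNO-minus-vehicle difference for each virus and compare those differences by testing the virus-by-drug interaction. This separates the receptor's effect from effects of the drug alone.

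**Question 3. What could she conclude if pressing falls only in hM3Dq rats given CNO?**

If the interaction supports that pattern and locomotion is unchanged, she can conclude that exciting these amygdala-projecting neurons reduces cue-evoked sucrose seeking. She should state the conclusion in terms of the neurons, because their axons may also branch to other regions. She does not need to measure CNO's effect on terminal release to make that claim.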